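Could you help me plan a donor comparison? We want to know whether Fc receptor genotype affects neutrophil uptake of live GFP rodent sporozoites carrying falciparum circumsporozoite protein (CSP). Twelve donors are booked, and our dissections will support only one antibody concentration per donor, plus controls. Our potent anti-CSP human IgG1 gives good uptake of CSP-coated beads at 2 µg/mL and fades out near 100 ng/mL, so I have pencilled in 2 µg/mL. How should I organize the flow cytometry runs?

Your single dose comes from beads, which can greatly understate potency against live sporozoites. A strong antibody can drive parasite uptake at a few ng/mL. At 2 µg/mL you risk saturating uptake and hiding donor differences, and the antibody may also damage parasites directly.

Spend one dissection on choosing the dose before the donors arrive.

1. Prepare 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with no-antibody and Fc-silent N297G controls.
2. Incubate 10,000 sporozoites per well with antibody for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge together, and incubate for another 25 minutes.
3. Check viability at the highest dose without neutrophils.
4. Move lower if all doses give similarly high uptake. If uptake is still climbing at the top, extend upward while watching viability.
5. Retest closely around the midpoint, and use that concentration for your donors.

This pilot matters because the evidence for the range is limited and the live midpoint is unknown. Afterward, keep volume, parasite count and parasite source identical to the pilot, and mix genotypes within each day.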